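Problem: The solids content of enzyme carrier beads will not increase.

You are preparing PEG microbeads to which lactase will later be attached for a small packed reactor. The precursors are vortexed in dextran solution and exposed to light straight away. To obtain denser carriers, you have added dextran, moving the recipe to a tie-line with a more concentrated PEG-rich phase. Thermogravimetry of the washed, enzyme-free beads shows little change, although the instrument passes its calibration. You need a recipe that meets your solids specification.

Likely cause: The overall PEG concentration has stayed the same. A tie-line gives the compositions of phases at equilibrium. Vortexing appears to even out those compositions in part, and prompt curing preserves that state. Solids therefore depend mainly on how much PEG the entire mixture contains.

Remedy:

1. Change overall PEG, P, by a factor of two or more across trial batches, for example 2.4, 3.7 and 5.0 wt%. This is the essential correction. Expect a doubling of P to give less than double the solids.

2. Consult the phase diagram to set dextran. Stay comfortably within the two-phase region and keep the dextran-rich phase the larger one. A single tie-line can serve all batches.

3. Record the ratio of dextran-rich to PEG-rich volume, VR = [(Pt − P)/(P − Pb)] × (ρt/ρb). Pt and ρt are the PEG concentration and density of the PEG-rich phase, and Pb and ρb belong to the other phase. Use about 1.0 and 1.1 g/mL, respectively.

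4. Illuminate after the same short interval each time. Prolonged standing raises solids, but after an hour you may recover almost nothing.

5. Wash and swell the beads, then pack them identically. Divide the weight lost at roughly 350–425 °C by the wet weight. Water between beads makes this lower than the fraction inside a bead.

6. Fit solids = a + bP, and prepare the next batch at P = (target − a)/b, within your calibrated range.

7. Verify the diagnosis with fresh batches at one P on two tie-lines. They should agree. If they follow the endpoints, your mixture may be approaching equilibrium before it gels.

8. If bed firmness matters, regress modulus on P and VR, varying dextran at fixed P to distinguish them. Higher VR tends to soften beads. Validate on withheld recipes and by rheology of annealed beads, since individual moduli scatter.

Limits: The mixing explanation is inferred, and experience covers only thiol-norbornene gels at about 2–5% PEG and 22–39% dextran. Recalibrate elsewhere, and do not assume the same behavior with slow curing, microfluidics or pre-equilibrated phases.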